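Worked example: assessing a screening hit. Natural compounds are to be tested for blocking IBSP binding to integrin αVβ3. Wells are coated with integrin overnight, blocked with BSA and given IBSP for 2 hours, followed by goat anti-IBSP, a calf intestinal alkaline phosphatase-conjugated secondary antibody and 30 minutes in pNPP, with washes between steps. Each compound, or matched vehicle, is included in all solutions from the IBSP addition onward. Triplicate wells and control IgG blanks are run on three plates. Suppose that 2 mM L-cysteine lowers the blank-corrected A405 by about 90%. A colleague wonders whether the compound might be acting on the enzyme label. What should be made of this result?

I start with what A405 measures, which is the p-nitrophenol made by alkaline phosphatase. It tracks bound IBSP only if the enzyme is equally active in every well. Here the compound is in all solutions from the IBSP addition onward, so cysteine is present both with the conjugate and during the 30 minutes in pNPP. The washes offer no protection, because it is added back each time.

Calf intestinal alkaline phosphatase needs zinc at its active site, and cysteine is a well-established inhibitor that binds that zinc through its thiolate. To explain the result, it would have to remove about nine tenths of the activity. It typically inhibits at submillimolar to low millimolar concentrations, so 2 mM could readily do that. If IBSP binding were entirely unaffected, I would still expect nearly colourless wells. The vehicle wells contain no inhibitor and the IgG blanks contain almost no enzyme, so neither would expose this, and all three plates would agree.

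I also wonder whether cysteine could reduce disulfides in the integrin or antibodies, or bind the metal ions that the integrin needs. Those effects are possible, but cysteine is a mild reductant and binds magnesium and calcium weakly, so I rank them well below direct inhibition of the label.

I think the colleague is very probably right, and I would treat this as assay interference that gives no evidence of blocked binding. To confirm it, I would take wells through the assay without compound and add 2 mM cysteine only with the pNPP, expecting much of the same drop. I would then include cysteine only during IBSP binding, wash thoroughly and run the detection steps without it. Only a reduction that survives this change, ideally confirmed with a non-enzymatic readout, would merit follow-up. The rest of the screen should use that format too.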